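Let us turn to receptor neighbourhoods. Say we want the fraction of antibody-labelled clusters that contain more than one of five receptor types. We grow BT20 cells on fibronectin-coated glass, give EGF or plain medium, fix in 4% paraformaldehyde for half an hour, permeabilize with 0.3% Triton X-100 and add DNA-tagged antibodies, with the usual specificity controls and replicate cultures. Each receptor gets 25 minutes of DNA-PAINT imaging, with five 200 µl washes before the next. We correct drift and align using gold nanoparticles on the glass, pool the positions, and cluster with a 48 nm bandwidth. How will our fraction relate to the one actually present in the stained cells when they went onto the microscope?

We are combining five maps collected over a little more than two hours, so we need the labels to stay in place between rounds. The gold reports movement of the glass, which leaves us to consider whether washing could shift or deform the cells relative to it. To split a mixed cluster or merge two separate ones, such movement would have to be a substantial part of our 48 nm bandwidth, and it would have to affect many clusters to alter the overall fraction.

We have little reason to expect that here. Half an hour in 4% paraformaldehyde crosslinks the receptors to surrounding proteins in cells that are already spread and anchored on fibronectin. The main structural changes from fixation and Triton extraction occur before imaging, so they are already part of the stained specimen we want to describe. Exchanging 200 µl portions of buffer puts little force on such a flat, attached cell. The movement we do expect comes from stage drift and small nudges to the chamber, which carry cells and gold together. Correcting it typically leaves errors of roughly 5 to 10 nm, enough to reassign a few borderline clusters but well below the scale on which we group positions.

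Our measured fraction should therefore closely match the fraction of labelled clusters that contained more than one receptor type when imaging began, in both EGF-treated and untreated cells.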